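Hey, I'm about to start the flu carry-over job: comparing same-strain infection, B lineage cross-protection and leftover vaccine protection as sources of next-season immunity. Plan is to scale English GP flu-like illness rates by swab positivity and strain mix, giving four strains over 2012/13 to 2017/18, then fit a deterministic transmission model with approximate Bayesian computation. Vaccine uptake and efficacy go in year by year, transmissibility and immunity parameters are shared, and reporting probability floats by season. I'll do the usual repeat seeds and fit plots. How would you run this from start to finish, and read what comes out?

Transmission fitting works most comfortably on long records of antigenically stable infections with steady reporting, such as measles. Influenza drifts, and this record contains only five transitions between seasons. With reporting free each year, the information lies mainly in changing strain shares, and carry-over means effective protection after both waning and drift.

One unusual season could therefore influence the estimates. To reverse the ranking, however, it would have to supply most of the evidence for the leading source. Same-strain carry-over is informed by four strains across every transition, so losing one season is more likely to widen its interval than erase it. B cross-protection is more exposed because substantial B seasons are few.

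Leftover vaccine protection also has limited leverage, since uptake changes slowly and many recipients are revaccinated. Annual efficacy differences provide some information, but a posterior resembling its prior would mean that the term is unresolved. This limits the interpretation without undermining the design.

The plan can go ahead. Multiply weekly consultation rates by positivity and strain share, document how untyped B samples are allocated, and sum to 24 seasonal totals. Run in the model from 2009/10 so that the first fitted season inherits an exposure history, and enter efficacy by strain, respecting trivalent and quadrivalent coverage. Use broad priors and a distance that does not let the largest epidemic dominate, then reduce the tolerance until both it and the posteriors stabilise. Check recovery of known parameters from simulated data, and refit with each season omitted from the distance but retained in the dynamics. Finally, compare the sources by switching each off and measuring the change in population susceptibility, since their raw coefficients apply to different groups. The likeliest result is that same-strain infection contributes most, with smaller, less certain contributions from the other two, and that the ranking is steadier than the numerical estimates.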